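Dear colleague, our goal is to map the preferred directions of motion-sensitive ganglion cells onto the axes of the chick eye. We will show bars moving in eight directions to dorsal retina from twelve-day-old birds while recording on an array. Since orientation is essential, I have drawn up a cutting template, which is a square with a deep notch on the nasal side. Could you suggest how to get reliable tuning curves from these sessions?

Replace the template first. Corners and notches in chick retina tend to provoke spreading depression, even in raised magnesium. This wave silences cells as it passes, so bars shown afterwards could falsely appear to move in non-preferred directions.

Cut a smoothly rounded piece, 2–3 mm wide, from retina that has never folded, shrinking it if needed. Preserve the nasal direction by sketching the piece at each cut and transfer. Because support for rounding is observational, check it yourself by interleaving test flashes and looking for an advancing milky band. Calculate tuning only from preparations that stay stable.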